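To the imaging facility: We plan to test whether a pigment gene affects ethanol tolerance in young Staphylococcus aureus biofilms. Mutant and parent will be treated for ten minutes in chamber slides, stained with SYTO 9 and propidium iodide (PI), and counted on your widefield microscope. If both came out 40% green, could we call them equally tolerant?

Your comparison needs injured cells to keep signalling, and the worst injured often cannot. Macrophages that burst stop contributing to whole-well oxidant readings, for example, making different genotypes look alike. PI needs nucleic acids, so a strain that loses more of them could look tougher than it is.

SYTO 9 also binds the cell edge, where PI doesn't replace it. Apparently emptied cells can therefore form green rings that pass as live in widefield. Unless extracellular PI staining is substantial, 40% is each strain's maximum survival and 60% its minimum damage, which doesn't establish equality. Not every lab sees rings, so book structured illumination time to inspect both strains' green cells. Score hollow ones as damaged, and compare colony counts.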